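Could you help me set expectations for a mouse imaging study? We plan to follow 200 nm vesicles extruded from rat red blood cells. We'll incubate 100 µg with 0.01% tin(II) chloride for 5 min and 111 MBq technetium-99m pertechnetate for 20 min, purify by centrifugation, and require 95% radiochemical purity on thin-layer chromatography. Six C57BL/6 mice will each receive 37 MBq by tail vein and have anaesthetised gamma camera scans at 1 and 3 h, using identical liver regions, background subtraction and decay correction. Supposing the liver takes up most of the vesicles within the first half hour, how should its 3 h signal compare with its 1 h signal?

The comparison depends on whether the liver is still gaining activity after 1 h and whether it keeps what it has. If most vesicles arrive within half an hour, little remains to be delivered, so retention of the label matters most.

Tin reduces pertechnetate so that it binds vesicle proteins, probably largely residual haemoglobin, but it can also hydrolyse and form technetium-bearing colloid. That colloid could pellet with your vesicles, stay at the chromatography origin and pass as pure product. It would also go to Kupffer cells and remain there, so it could exaggerate apparent vesicle uptake, but it would not turn a plateau into a rise or fall. A vesicle-free labelling taken through the same centrifugation would show how much you have.

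The label could also leave after Kupffer cells digest the vesicles, through reoxidation or export of small fragments. A marked fall would require a substantial fraction to escape within two hours. Reduced, protein-bound technetium generally leaves these cells more slowly than that, so I would expect only modest loss. Appreciable free pertechnetate would appear in the thyroid and stomach. Anaesthesia can reduce liver blood flow, but that has little leverage once uptake is largely complete.

Expect the decay-corrected liver signal at 3 h to be about the same as at 1 h, perhaps slightly lower, with a rough allowance of 10 to 20%. With the six-hour half-life, uncorrected counts will be about 79% of the 1 h value from decay alone. The plateau will show retained technetium, without establishing that the vesicles remain intact. For preparation, six 37 MBq doses need 222 MBq before losses and decay, so plan on at least three of your 111 MBq batches or an equivalent scale-up.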